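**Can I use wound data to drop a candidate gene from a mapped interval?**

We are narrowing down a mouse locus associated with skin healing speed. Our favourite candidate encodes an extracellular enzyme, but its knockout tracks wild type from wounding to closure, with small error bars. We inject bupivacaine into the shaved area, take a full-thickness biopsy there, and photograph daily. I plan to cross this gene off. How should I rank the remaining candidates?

**Accepted answer**

Leave it in the ranking until you have compared the genotypes without bupivacaine. A treatment shared by two groups only cancels if it affects them equally. This one can slow the first several days of healing and remove the advantage of having a working gene. You would then see overlapping curves, possibly with a perfectly normal closure date. Small error bars offer no protection against that bias.

Support for this is limited, and results vary among laboratories, so check it directly:

1. **Add saline arms.** This matters most. Randomise mutants and wild types to bupivacaine or saline and run all four groups together. Arrange alternative analgesia for all of them with veterinary staff, remembering that systemic drugs may also influence healing.
2. **Score the early phase.** Calculate f(t) = area(t)/area(0), then add up [f(t) + f(t+1)]/2 for successive days. Examine the total for days 0–5 apart from the full course. A higher score means slower closure.
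3. **Estimate the interaction.** Let D be the mean mutant score minus the mean wild-type score. You want D(saline) − D(bupivacaine) and its confidence interval. Treat mice as the replicates, and power this contrast using variance from a pilot.
4. **See which group moved.** Masking is indicated when the drug raises wild-type scores while D shrinks.
5. **Consider the background.** Measure the enzyme's expression in the strain carrying your knockout, and test another strain before making a general claim. A deletion can matter on one background and do little on another, which is especially relevant to mapping.
6. **Rescue any delay.** Because your enzyme is extracellular, you can apply purified protein and vehicle to paired wounds in mutants.

In your candidate table, write: "No difference was detected under local bupivacaine. The drug may mask an effect, so this gene's contribution remains undetermined." Demote it if the saline comparison, on a relevant background, excludes a delay large enough to matter.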